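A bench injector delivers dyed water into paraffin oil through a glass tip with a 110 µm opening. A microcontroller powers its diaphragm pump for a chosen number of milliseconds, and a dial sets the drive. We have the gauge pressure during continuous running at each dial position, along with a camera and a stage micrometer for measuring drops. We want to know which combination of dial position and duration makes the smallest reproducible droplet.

Consider how one drop forms. The meniscus holds liquid back until pressure exceeds Pc = 2γ/R, where γ is interfacial tension and R is meniscus radius.

The motor starts from rest and must pressurize the tubing. As an illustrative model, write P(t) = Ps[1 − exp(−t/τ)], with steady pressure Ps and rise time τ. Flow then begins at t₀ = −τ ln(1 − Pc/Ps).

At that moment, pressure is climbing at (Ps − Pc)/τ. A small disturbance δP therefore shifts the onset by about τδP/(Ps − Pc). Lowering Ps makes the onset both later and less predictable. The pulse must be extended to cover the late starts, and the typical drop grows. In practice, expect roughly double the minimum volume. The best choice is thus the highest pressure with a brief pulse.

A brief pulse probably also ends well before pressure reaches Ps. Putting the gauge reading into Poiseuille's law can then greatly overstate the volume and suggest a needless restrictor.

The procedure follows from this reasoning.

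1. Use the bare needle at maximum pressure and 10 ms.
2. Photograph several drops and compute V = πd³/6. A diameter of 363 µm corresponds to 25 nL, about the size to hope for.
3. Hold the pressure and subtract 1–2 ms at a time until shots fail or scatter climbs sharply. Keep the shortest stable duration.
4. Try longer pulses to locate the upper limit, which may lie at only a few tens of milliseconds.
5. Fit V = a + bt within that window. The intercept allows for the delayed onset.
6. Lower the pressure if the tip jets or you want more linear control of larger doses.
7. Confirm with fresh drops, allowing for a standard deviation of roughly 15%.

This mechanism has not been tested directly, and the sizes are provisional. Repeat the calibration whenever the needle, fluid or pressure changes.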